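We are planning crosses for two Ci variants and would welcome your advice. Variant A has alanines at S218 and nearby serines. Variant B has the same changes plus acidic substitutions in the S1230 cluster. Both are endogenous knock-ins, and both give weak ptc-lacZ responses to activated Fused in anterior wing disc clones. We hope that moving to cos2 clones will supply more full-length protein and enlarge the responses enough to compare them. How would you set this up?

Removing Cos2 is more likely to erase or reverse these responses than to enlarge them. Fu still strongly stimulates intact Ci without Cos2, but both of your variants lack a site cluster. Cos2 probably helps Fu activate such proteins. Even hyperactive deletions can respond strongly with Cos2 and be inhibited without it.

1. Map your changes against every reported Fu site, including S218, S286/T294, S1230 and S1382, even those dismissed in cell culture. Without Cos2, expect wild type to roughly double and A to fall, perhaps by one-third to two-thirds. Expect little change in B, which combines lost sites with acidic mimics.
2. Make each knock-in the only Ci source, and carry a dose-matched wild-type control through every background.
3. Establish Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. This separates a different starting level from a different response.
4. Generate smo clones and smo cos2 clones, each with and without activated Fu. Calculate activity as clone ptc-lacZ intensity divided by the border intensity of wild-type discs from the same experiment. The Fu effect is activity with Fu minus activity without it. Use a two-sided test so that inhibition can be detected.
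5. Measure each variant's anterior-posterior border with and without Fu kinase activity. A variant that barely responds in anterior clones can still respond substantially there.

Check that wild type rises in the clones lacking Cos2, or you cannot interpret a flat result. Stain full-length Ci to distinguish less active protein from less protein. Also score anterior Engrailed, because ptc-lacZ can saturate and Engrailed can repress ci transcription.

Treat my predictions as provisional. The evidence is limited to membrane-tethered Fu with baselines that retained smo, which is why I suggest matching smo throughout. The cause of the inhibition is unknown, and a fall in these clones would not mean that Fu inhibits A during normal border signaling.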